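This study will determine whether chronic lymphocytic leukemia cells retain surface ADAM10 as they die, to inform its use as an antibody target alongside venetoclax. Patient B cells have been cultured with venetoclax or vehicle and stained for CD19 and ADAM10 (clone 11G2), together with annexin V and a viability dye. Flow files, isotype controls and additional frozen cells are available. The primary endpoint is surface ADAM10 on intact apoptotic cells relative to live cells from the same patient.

The conventional analysis would compare isotype-subtracted 11G2 fluorescence, but this cannot distinguish absent protein from an inaccessible epitope. Apoptotic T cells can lose almost all 11G2 staining while ADAM10-dependent shedding increases, probably because exposed phosphatidylserine brings the epitope against the membrane. This explanation is indirect and needs checking in leukemic B cells.

The primary endpoint will therefore come from surface biotinylation. Cultures will be repeated, dye-excluding cells sorted by annexin V binding, and caspase status confirmed in aliquots. Equal numbers will be labeled on ice with membrane-impermeant biotin, quenched and lysed. Streptavidin-captured material will be immunoblotted for mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls.

For each patient and assay, we will calculate R = (apoptotic signal − apoptotic background) / (live signal − live background). Concordant reductions will support surface loss, and an 11G2 ratio well below the biotinylation ratio will support masking. Samples with flow data alone will be reported as 11G2 epitope accessibility, with abundance undetermined, and will not contribute to the primary endpoint.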